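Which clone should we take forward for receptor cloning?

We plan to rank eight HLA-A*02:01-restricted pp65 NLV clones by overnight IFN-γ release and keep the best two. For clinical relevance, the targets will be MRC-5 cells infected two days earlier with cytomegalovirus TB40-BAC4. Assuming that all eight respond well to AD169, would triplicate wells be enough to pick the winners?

Best answer: The natural first move is to reuse the AD169 schedule and sort the means, but you could end up ranking noise. NLV clones that see AD169 can sit at background when they first meet TB40-BAC4-infected fibroblasts at 48 hours. Extra replicates cannot rank an absent response.

Not every lab gets the same outcome. Receptor-engineered pp65-specific cells present from infection onward do respond to TB40, and those setups also differ in dose, so don't credit the schedule alone.

Run one trial plate first. At a single multiplicity, add clones at infection or two days afterward, and assay neat supernatant after 24 and 48 hours together. Include uninfected, NLV-pulsed and AD169 wells. An HLA-C*07:02-restricted IE-1 CRV clone will confirm that the infected cells are recognizable, especially after 72 hours of 300 U/mL IFN-γ before infection.

If only the controls respond, start by trying longer continuous co-culture, then separately a different dose. Choose your two winners in a format where TB40-BAC4 wells rise clearly above uninfected ones.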